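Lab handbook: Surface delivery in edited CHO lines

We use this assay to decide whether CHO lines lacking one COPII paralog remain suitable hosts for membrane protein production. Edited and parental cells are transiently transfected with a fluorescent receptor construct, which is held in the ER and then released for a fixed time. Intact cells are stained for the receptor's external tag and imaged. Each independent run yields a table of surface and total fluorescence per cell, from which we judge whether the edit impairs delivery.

1. **Retain the brightest healthy cells.** A surviving paralog may handle ordinary traffic, so missing capacity can show mainly under heavy load. Discarding bright cells as artifacts removes the best evidence. Retain receptor-positive cells without surface stain too.

2. **Verify the measurement range.** Use unsaturated exposures and titrate the antibody. A surface plateau that persists may mark limiting export capacity and is no reason to cap expression.

3. **Score each cell.** Divide background-corrected surface fluorescence by background-corrected total fluorescence. This expresses delivery relative to cargo made, although the ratio can still depend on load.

4. **Assign three expression classes.** By default, cut at the 40th and 80th percentiles of parental total fluorescence in each run. These are working choices, so fix them beforehand and use the same intensities for every line. Collect at least 50 to 100 cells per class, line and run for stable medians.

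5. **Compare within classes.** For each run, R is the edited median divided by the parental median, and percentage inhibition is 100 × (1 − R).

6. **Report all classes separately, with high as the planned main result.** This step matters most. Averaging the classes lets the many mildly affected cells conceal a defect, even when expression is matched.

7. **Test across runs.** Runs are the independent units. Compare log R with zero for inhibition, and log R(high) − log R(low) with zero for load dependence.

8. **Challenge the answer.** Plot delivery against expression, move the boundaries, and confirm similar brightness between lines within classes, since binning can mislead. Include cells depleted of both paralogs as a control that should fail at ordinary loads. Obtain more bright cells if they are scarce before passing a line.

Compensation is an inference, and the pattern may differ in CHO cells, so look for diverging curves with each receptor. Endogenous cargo needs its own assay.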